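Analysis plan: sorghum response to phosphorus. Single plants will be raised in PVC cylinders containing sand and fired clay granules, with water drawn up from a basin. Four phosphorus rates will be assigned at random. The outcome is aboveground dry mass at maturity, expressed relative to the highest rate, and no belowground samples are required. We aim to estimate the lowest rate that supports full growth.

Ordinarily, cylinders for a shoot-only harvest are filled bare, which risks a stunted reference group. Soybean grown this way is small and shallow-rooted, possibly through some effect of the pipe wall, but matures healthily inside polyethylene sleeves. Sorghum may or may not respond alike.

Before omitting sleeves, we would randomize about five lined and five unlined sorghum cylinders, using our pipe and mix, equal fertilizer and ample water, and compare shoot mass, rooting depth and leaf health at maturity. Unless both groups clearly thrive equally, every cylinder will receive an open-bottomed polyethylene sleeve before filling.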